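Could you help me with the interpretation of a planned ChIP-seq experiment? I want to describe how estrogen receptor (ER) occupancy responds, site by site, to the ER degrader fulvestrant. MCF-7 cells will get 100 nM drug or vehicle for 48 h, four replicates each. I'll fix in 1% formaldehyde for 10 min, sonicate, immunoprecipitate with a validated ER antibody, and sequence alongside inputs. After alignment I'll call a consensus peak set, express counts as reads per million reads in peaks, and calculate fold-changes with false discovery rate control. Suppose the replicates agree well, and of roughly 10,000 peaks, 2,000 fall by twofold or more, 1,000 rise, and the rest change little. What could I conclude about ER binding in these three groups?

Let's follow an ER molecule through the experiment. Soon after dosing, fulvestrant displaces its estrogen, impairs its function and marks it for destruction. Over the next hours most of the receptor pool disappears, and newly made ER meets the same fate. By the time formaldehyde arrives at 48 hours, we are fixing largely growth-arrested cells with far less ER available to any site.

Now we divide each peak by the total reads in peaks. That assumes total binding is comparable between conditions, yet total binding is exactly what we have removed. How much does this matter? A 10% overall loss would hardly affect our groups, but a severalfold loss is likely. Suppose, for illustration, that total peak signal falls fourfold. A site that falls fourfold then looks unchanged, one that falls eightfold looks halved, and one that halves looks doubled. Weak peaks can also appear to rise because their background reads persist. Replicates share this distortion, and inputs cannot reveal it.

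So we can conclude only how each site's share of the signal changes. The 2,000 falling sites probably lose ER more severely than average, the apparently stable majority probably lose it substantially, and the 1,000 rising sites most likely lose it less, although a few real gains remain possible. To measure occupancy changes, we should add a fixed amount of foreign chromatin per cell, with an antibody that recovers it, and scale to those reads. We can then check the result by western blot and percent-input ChIP-qPCR at sites from each group.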